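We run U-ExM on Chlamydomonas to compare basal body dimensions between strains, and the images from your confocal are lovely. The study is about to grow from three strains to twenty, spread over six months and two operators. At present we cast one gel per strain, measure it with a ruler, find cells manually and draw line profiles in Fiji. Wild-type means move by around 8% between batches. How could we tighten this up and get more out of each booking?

Put wild-type cells in every gel and express each strain relative to them. Your 8% is probably mostly variation in expansion, which an internal reference largely cancels. Mark the wild type with a label that survives processing, or keep strains in separate spots on one coverslip.

- Cast at least three gels per strain from independent cultures, randomising strains across days and operators. Match growth phase and time in the light cycle.
- Reserve one tested lot of sodium acrylate, freeze monomer aliquots, and standardise denaturation time, temperature and water changes.
- Photograph each gel beside a scale just before imaging, since a 1 mm ruler error is already about 2%.
- Find cells with a low-magnification tile scan, then queue stacks at saved positions with fixed settings. Mount on poly-lysine and keep the chamber humid to limit drift and shrinkage.
- Replace hand-drawn profiles with one script run blind, fitting rings to end-on views for diameter and axial profiles to side views for length. Start with 20 to 30 cells per gel, and treat gels as the replicates.

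If sharing gels proves awkward, a parallel wild-type gel in every batch is the next best option. Before scaling up, have both operators process one culture and measure each other's images, which will show whether preparation or analysis needs more attention.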